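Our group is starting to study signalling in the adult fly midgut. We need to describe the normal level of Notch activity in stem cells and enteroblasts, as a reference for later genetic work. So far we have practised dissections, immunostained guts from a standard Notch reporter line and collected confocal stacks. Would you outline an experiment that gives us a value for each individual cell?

Your most important decision is to use E(spl)mβ-lacZ. The standard line, Su(H)GBE-lacZ, shows enteroblasts well but makes stem cells look inactive. They actually have a low level of Notch activity, which mβ generally reveals.

1. Set up the mβ line, a reporter-free control, and the mβ line with Dl-Gal4, temperature-sensitive Gal80 and Notch RNAi. Transfer all adults from 18°C to 29°C for up to a week, keeping copy number equal in the reporter groups.
2. Label DNA, Delta and β-galactosidase. Score small Delta-positive cells as stem cells and adjacent Delta-negative progenitors as enteroblasts, regardless of reporter brightness.
3. Set the microscope for the dim population, and take a second, lower, cross-calibrated exposure if needed.
4. Record mean intensity in eroded three-dimensional masks, subtract the matching reporter-free median, and plot every value.
5. Verify that enteroblasts are much brighter than stem cells and that knockdown takes stem cells to near background. Exclude spillover by checking normal stem cells with no bright neighbour.

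Support for this readout is qualitative, so use these controls to validate it in your hands. The values reflect accumulated transcription and may not scale linearly with activity.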